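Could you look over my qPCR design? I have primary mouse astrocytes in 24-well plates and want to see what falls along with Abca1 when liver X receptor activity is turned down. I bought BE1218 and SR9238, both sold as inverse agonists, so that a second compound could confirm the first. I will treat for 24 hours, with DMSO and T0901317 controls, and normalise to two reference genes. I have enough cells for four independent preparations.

Closely related ligands with the same published label can push one promoter in opposite directions. In astrocytoma cells, BE1218 can act as a partial ABCA1 inducer, whereas SR9238 and GSK2033 suppress the reporter. Your second compound might therefore contradict the first for real biological reasons. That evidence is narrow and disputed, so your primary cells must settle it.

Begin with concentration-response curves for both compounds and T0901317 in your medium, starting at or below 1 µM, with a viability check. Convert Ct values to linear, reference-normalised Abca1 expression. Within each preparation, calculate 100 × (compound − DMSO)/(T0901317 maximum − DMSO).

At your chosen dose, treat a clearly negative value as suppression and a clearly positive one as induction. Leave anything within replicate error of zero unassigned. SRC1 recruitment to LXRβ by TR-FRET would support an activating result.

If BE1218 induces, keep it as a separate arm and test GSK2033 as the confirming suppressor, remembering its reported PXR, FXR and RXR activity. Measure direction separately for every other gene.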